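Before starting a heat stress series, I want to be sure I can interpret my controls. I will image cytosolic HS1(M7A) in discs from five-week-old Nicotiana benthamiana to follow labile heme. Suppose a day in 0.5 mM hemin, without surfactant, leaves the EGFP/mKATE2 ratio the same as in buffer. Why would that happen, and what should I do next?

Working HS1(M7A) gives a flat response under those conditions. Nobody has established why: hemin might enter poorly, or enter but stay ferric or be quickly bound or degraded.

Raise heme with 1 mM 5-aminolevulinic acid (20 mM Tris, pH 7.4, in darkness), and lower it with 250 µM gabaculine (PBS), each for 24 hours. Against buffer, the ratio falls and rises respectively.

Hemin outcomes vary between labs, so check whether your soaked, rinsed discs repeatedly read below both vehicle-treated and briefly dipped discs. Unless they do, validate with the two pathway treatments.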